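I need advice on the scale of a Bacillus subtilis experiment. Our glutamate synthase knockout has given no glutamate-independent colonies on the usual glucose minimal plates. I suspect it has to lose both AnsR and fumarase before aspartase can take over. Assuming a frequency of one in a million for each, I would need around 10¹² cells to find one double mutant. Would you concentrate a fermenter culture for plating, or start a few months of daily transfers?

I would hold off on both and pour plates with much more ammonium. Reverse aspartase activity is inefficient, so a recipe adequate for glutamate synthase can leave useful mutants unable to grow.

Your calculation assumes both changes must be present before plating. With plentiful ammonium, suppressors can emerge without losing fumarase, although that loss improves growth. The parent may also divide slightly and mutate on the plate, though that explanation is unproven.

Make glucose minimal agar with 134 mM ammonium sulphate and 74 mM urea. Compare it with your usual plates and with each change alone. About 10⁷ washed cells per plate should suffice. Leave them at 37°C for at least eight days, taking both the first colonies and the stragglers, and maintain them with glucose if you use LB.

Check their genomes for ansR lesions and amplified regions. Build the single and combined mutants, then compare growth rates with the wild type at about 0–300 mM ammonium. Lastly, rerun the selection in an aspartase deletion background, where colonies should disappear if your proposed route is responsible.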